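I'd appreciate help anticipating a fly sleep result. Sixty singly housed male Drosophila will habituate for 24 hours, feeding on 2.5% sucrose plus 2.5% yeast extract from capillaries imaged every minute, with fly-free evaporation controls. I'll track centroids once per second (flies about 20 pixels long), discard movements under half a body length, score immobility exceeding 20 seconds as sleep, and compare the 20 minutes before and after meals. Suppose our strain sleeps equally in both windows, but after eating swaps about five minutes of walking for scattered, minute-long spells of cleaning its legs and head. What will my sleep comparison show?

Since your flies sleep equally in both windows, you might expect the comparison to show no difference. That depends on the tracker treating their waking behaviour the same way before and after a meal.

The difficulty is that a fly cleaning its legs and head stays in one place. Your movement threshold is about 10 pixels, and this kind of grooming should shift the centroid by only a pixel or two, so it will register as immobility. That would matter little if the spells were shorter than 20 seconds or equally common in both windows. Here, they last about three times your cutoff and increase specifically after eating, replacing walking that was correctly scored as wakefulness.

Roughly five extra minutes will therefore be counted as sleep after meals, or about 25 percentage points of the window. If you count only the time beyond the first 20 seconds of each spell, the excess will still be roughly three minutes. With sixty flies, this consistent bias is likely to look convincing.

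Your comparison will show an apparent rise in sleep after meals that is really grooming. To separate the two, save the video and score grooming by hand or with a validated classifier based on pixel changes around the fly, checking that your resolution captures leg movements. Once those spells are counted as wakefulness, the difference should disappear.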